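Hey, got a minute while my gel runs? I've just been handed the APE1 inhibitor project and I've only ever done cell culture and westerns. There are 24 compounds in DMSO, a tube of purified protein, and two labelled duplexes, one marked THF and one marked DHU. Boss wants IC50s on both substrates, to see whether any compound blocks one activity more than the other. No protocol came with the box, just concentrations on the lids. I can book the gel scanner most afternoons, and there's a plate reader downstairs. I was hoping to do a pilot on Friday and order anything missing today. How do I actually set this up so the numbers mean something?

Use Friday to find enzyme concentrations giving linear cleavage, reading both substrates by gel. THF mimics an abasic site, while DHU (dihydrouridine) is a damaged base that APE1 cuts much more slowly. The plate reader generally needs fluorophore and quencher substrates.

Use one buffer for both, so buffer effects don't masquerade as selectivity: 20 mM HEPES pH 6.9, 25 mM KCl, 0.1 mM MgCl2, 1 mM DTT, 0.1 mg/mL BSA and 0.01% Triton X-100. DHU cleavage needs that low magnesium.

Try 20 µL reactions with 20 nM duplex and 1% DMSO, titrating APE1 over 0.01 to 1 nM for THF and 0.5 to 20 nM for DHU. Sample at 5, 15 and 30 minutes at 37 °C into formamide with 20 mM EDTA, heat, and run on 20% urea polyacrylamide. Aim for about 20% cleavage.

Then preincubate compounds with enzyme for 15 minutes, screen at 10 and 100 µM, and give actives ten threefold dilutions on three separate days. Include DMSO-only and no-enzyme controls, and fit four-parameter curves. IC50s depend on substrate concentration relative to Km, so confirm apparent selectivity at a second duplex concentration.

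Today, check that your scanner reads the label, and order urea gel reagents, formamide and low-binding tubes. Skip tracking dye in samples, as it can obscure bands.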